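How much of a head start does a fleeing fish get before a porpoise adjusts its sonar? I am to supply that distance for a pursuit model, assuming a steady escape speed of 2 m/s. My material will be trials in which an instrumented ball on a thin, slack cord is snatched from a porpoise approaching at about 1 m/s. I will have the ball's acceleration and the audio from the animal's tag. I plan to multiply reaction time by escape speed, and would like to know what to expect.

A hasty estimate could be out by a factor of two. Porpoises slow their clicks roughly 100 ms after the echo range reverses, which gives 0.2 m. On a slack cord the accelerometer can fire about 100 ms before that reversal, which would give 0.4 m. Support for that lead is slim, so I need our own value. It could come from cord tightening and rotation that the animal misses, or from perceptible movement as the ball speeds up, so neither distance wins automatically.

First I will align the two clocks and make an echogram by filtering the audio to 100–250 kHz, taking the Hilbert envelope and stacking segments click by click. Keeping trials where the ball exceeds the approach speed and traces a V, I will label accelerometer onset, the earliest deviation in echo range or level, and the apex.

Next I will calculate the share of inter-click interval changes that are positive in each 50 ms bin within 500 ms of the apex. For a chance baseline I will pair trials at random 1,000 times, transferring one trial's delay between buzz start and apex to its partner's buzz. The response is the earliest bin where over 95% of observed shares exceed the randomised ones. Its delay from each label, multiplied by 2 m/s, gives three distances to report.

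Because the model wants one value, I will compare the labels across 10–20 pulls and, if the lead is large, request a few trials that only remove the slack. If those draw more responses than leaving the cord alone, we must eliminate that cue or give the model a range. If the animal ignores them, I will use the apex, noting the lead, when the echo stays on trend almost until then. When it deviates much earlier, I will calculate the head start from that deviation.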